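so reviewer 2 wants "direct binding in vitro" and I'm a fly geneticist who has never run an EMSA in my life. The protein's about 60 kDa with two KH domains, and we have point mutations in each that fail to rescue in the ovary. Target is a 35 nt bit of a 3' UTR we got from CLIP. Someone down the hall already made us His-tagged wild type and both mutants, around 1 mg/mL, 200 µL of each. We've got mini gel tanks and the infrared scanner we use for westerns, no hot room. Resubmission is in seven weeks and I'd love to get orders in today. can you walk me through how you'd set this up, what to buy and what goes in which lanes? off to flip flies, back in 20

Run an EMSA with infrared-labeled RNA and scan the wet gel. Your stocks are about 17 µM, which is plenty, and seven weeks is enough.

1. Order the RNA today, as it can take two or three weeks. Get the 35-mer with a 5' dye for your scanner (IRDye 700 or 800, typically), HPLC purified, at the smallest scale offered. Add unlabeled wild-type and motif-mutant versions (scrambled if the motif is unknown).
2. Buy 6% native TBE gels, TBE, RNase inhibitor, yeast tRNA, nuclease-free BSA and water, Orange G and low-binding tubes. Keep the proteins in small aliquots at −80 °C, and compare them on a Coomassie gel.
3. Make binding buffer with final concentrations of 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM MgCl2, 1 mM DTT, 5% glycerol, 0.01% NP-40, 0.1 mg/mL BSA and 10 µg/mL tRNA, plus inhibitor.
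4. Heat the probe in water at 80 °C for two minutes and chill. Incubate 2 nM probe with protein in 20 µL for 30 minutes at room temperature, in the dark.
5. Wash all SDS out of the tank and prerun for 30 minutes in cold 0.5× TBE. Load 10 µL and run at 100 V for about 35 minutes. Track with Orange G, since blue dyes fluoresce.
6. On the first gel, run wild type at 0, 1, 3, 10, 30, 100, 300, 1,000 and 3,000 nM. Then run all three proteins in matching twofold series, three times, and fit fraction bound for apparent Kds.
7. For specificity, run probe alone, probe with enough protein to shift about 70%, and that mix with each unlabeled RNA at 1, 5 and 25 times the protein concentration. Only wild-type RNA should compete well.

If material sticks in the wells, spin the protein and add more tRNA. If nothing shifts, drop the tRNA and halve the salt. For persistent smears, switch to fluorescence polarization, and order a fluorescein probe today as insurance. Each mutant retains one good KH domain, so partial weakening would still fit your rescue data.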